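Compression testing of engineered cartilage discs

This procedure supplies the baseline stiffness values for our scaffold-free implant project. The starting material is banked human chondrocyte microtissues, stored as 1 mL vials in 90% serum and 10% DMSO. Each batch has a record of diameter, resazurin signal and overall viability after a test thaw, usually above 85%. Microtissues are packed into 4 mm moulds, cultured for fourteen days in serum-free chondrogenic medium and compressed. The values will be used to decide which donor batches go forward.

1. Thaw at 37 °C and wash each vial's contents in 10 mL of warm, DMSO-free medium containing 90% serum. This clears DMSO while protein stays high. Going straight into serum-free medium can kill surface cells, presumably through a sudden fall in oncotic pressure, the osmotic pressure of proteins.
2. Soak for five minutes in warm 50% serum and five in 10%, then wash and resuspend in chondrogenic medium. Protein now falls gradually. This protects the future joints, where dead cells leave persistent glycosaminoglycan-poor seams that could distort a stiffness ranking.
3. Examine a sample by confocal live/dead imaging beside an ethanol-killed control. Batch records cannot exclude a thin dead shell, and resazurin can fall even when cells survive. Thaw a replacement if surfaces are dead.
4. Fuse at 2% oxygen, because 20% also gives pale joints.
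5. Before ranking donors, compare Alcian blue-positive area and interfaces in matched stepwise-washed, directly diluted and never-frozen pilot discs. The evidence is limited and in vitro, so establish the effect in your own material.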